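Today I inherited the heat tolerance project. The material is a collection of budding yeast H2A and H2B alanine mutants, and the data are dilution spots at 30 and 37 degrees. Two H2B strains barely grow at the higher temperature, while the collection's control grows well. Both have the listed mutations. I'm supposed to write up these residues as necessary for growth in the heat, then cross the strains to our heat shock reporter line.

So far, I know that two stocks dislike heat. Spotting them again cannot separate the substitutions from anything else in their genomes. H3/H4 library strains can turn diploid without losing their markers or ability to mate, and even striking phenotypes can fade or intensify once remade. That evidence is limited and concerns other histones, so I'll have to test whether it applies here.

The reporter cross waits until I've run both stocks through the cytometer for DNA content, with haploid and diploid references. A diploid parent would give me a triploid and largely dead spores.

The bigger job is reconstruction. I'll integrate each marked allele into a fresh haploid, verify it by flanking PCR and sequencing, and arrange for it to be the only H2B source. Wild-type H2B gets identical treatment. After checking ploidy and freezing, I'll spot several independent isolates at both temperatures.

If the defect returns and is inherited with the allele, I can name the residue. If it doesn't, gene dosage, background and acquired mutations all remain possible explanations.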